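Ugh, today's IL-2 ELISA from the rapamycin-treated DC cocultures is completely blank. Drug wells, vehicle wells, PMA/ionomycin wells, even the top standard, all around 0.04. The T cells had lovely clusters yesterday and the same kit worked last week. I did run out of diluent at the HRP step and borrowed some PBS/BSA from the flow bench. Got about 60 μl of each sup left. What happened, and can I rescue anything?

The borrowed PBS/BSA very likely contained sodium azide, which is common in flow buffers and inhibits HRP. A blank top standard means the assay failed, so your supernatants are probably fine.

1. Check the bottle or ask its owner. To confirm, dilute the conjugate in borrowed buffer and in proper diluent, then add a little of each to TMB. Colour only with proper diluent implicates the buffer. If neither turns blue, replace the conjugate or TMB. If both develop equally, suspect a missed antibody step.
2. If you still have the plate and haven't added stop solution, wash five times, add fresh HRP conjugate in azide-free diluent and develop again. The captured IL-2 should still be there, and a normal standard curve would make the results usable. If you added acid, start a new plate.
3. For a rerun, dilute 25 μl of each supernatant to 100 μl and run single wells, which leaves enough for another attempt. If you expect low IL-2 and coat your own plates, use a half-area plate with 25 μl diluted to 50 μl instead.

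Run a standards-only strip before committing any sample. Keep the supernatants at 4°C if you are repeating tomorrow, or otherwise freeze them at −80°C.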